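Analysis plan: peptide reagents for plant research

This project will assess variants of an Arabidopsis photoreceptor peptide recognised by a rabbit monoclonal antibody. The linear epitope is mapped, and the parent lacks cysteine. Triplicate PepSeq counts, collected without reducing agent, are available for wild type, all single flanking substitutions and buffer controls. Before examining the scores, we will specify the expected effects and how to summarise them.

Predict reduced enrichment for cysteine variants at every flanking position, and analyse them separately. Although dimerisation might suggest stronger capture, a lone cysteine usually costs signal in this assay. Report the penalty as the median of cysteine-variant Z divided by wild-type Z.

For all other replacements, predict no common direction and report the spread of the same ratio. Treating them as neutral would overlook sizeable individual rises and falls.

Because the evidence behind this default is limited, confirm that the cysteine group falls below the wild-type replicate range for this antibody.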